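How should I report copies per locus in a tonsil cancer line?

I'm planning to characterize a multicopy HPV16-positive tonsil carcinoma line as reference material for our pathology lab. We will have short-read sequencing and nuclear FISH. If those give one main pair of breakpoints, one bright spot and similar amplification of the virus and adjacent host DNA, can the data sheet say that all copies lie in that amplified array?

No. All three signs can be present when a line also carries a tandem array made only of viral DNA. The two arrangements are known to coexist in HPV16 subclones of the cervical line W12. That doesn't establish it for your tonsil line, but you shouldn't certify its absence without looking.

Start with fiber-FISH, using 500 ng of viral probe per 20 µL hybridization and a DNA counterstain. Inspect every fiber with viral signal. A beaded pattern indicates virus alternating with host, and a long unbroken track indicates virus alone. This tells you which kinds exist, but counting tracks won't tell you how many copies each holds.

For that, run a Southern blot on the passage you sequence, with a whole-genome viral probe and a diluted viral standard. Check for episomes with a non-cutter. Separately, use a single-cutter predicted to give junction fragments clearly different from 8 kb. Signal at genome length comes from head-to-tail repeats or episomes.

On the data sheet, give total copies per cell, then credit the mapped array with approximately that total times the junction bands' fraction of the viral signal.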